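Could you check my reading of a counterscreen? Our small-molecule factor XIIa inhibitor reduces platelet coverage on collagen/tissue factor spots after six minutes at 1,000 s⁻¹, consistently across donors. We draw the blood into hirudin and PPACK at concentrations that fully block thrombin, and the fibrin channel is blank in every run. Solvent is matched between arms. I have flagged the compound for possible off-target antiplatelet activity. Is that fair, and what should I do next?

Your flag is fair. Inhibition on a tissue factor spot can be on-target when recalcified blood is free to clot, because factor XIIa may still contribute to thrombin and fibrin formation there. Reports of that are mixed, so check it with corn trypsin inhibitor (CTI) if you later run clotting assays. In your tubes, however, thrombin is fully blocked. Less coagulation cannot explain the lost platelets, and the ordinary follow-up applies.

1. Repeat the perfusion across a concentration series, keeping the same anticoagulants.
2. Calculate vehicle minus treated platelet coverage within each donor.
3. Include an unrelated XIIa blocker, such as CTI at 40 µg/mL. It should leave deposition unchanged.
4. Count platelets after incubation with the compound to exclude clumping or loss before the chamber.
5. Test aggregation of washed platelets with collagen and with a thrombin receptor-activating peptide.

A defect confined to collagen points towards collagen receptors or their signalling, while a broader one suggests shared signalling or platelet damage. If aggregation is normal, examine adhesion through von Willebrand factor next.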